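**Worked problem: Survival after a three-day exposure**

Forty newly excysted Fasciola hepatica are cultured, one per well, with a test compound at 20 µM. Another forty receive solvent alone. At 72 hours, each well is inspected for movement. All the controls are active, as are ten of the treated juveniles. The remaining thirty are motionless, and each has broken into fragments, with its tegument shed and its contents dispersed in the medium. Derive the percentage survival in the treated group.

Begin with the states that a treated fluke can occupy. It may be moving (M), paralysed but alive (P), or dead (D), so the total is N = M + P + D. True percentage survival is 100 × (M + P) / N.

Watching for movement yields only M and the combined count P + D. The usual estimate, 100 × M / N, thus falls short by 100 × P / N. That gap matters when motionless flukes are intact, because they can stay alive for days at about a thousand times a motility IC50. In that case, an independent test such as live/dead staining is needed to separate P from D.

Here, every motionless fluke has disintegrated. A fluke in that condition cannot be merely paralysed, so death is established independently of movement, giving P = 0 and D = 30. The ordinary calculation holds, and no stain is needed:

Survival = 100 × 10 / 40 = 25%.

Report 25% survival (10 of 40) at 20 µM after 72 hours, against 100% in the controls, with death confirmed by disintegration.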